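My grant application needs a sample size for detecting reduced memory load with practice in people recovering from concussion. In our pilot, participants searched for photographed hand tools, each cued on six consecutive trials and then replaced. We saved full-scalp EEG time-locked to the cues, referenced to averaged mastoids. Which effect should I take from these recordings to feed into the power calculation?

Most people would start with the parietal late positive component and expect a decline. That could size your study around the wrong site and direction, because photographs can produce a frontocentral negativity that recedes with practice, raising voltage without implying extra load.

First map 475–700 ms and inspect Fz, Cz and Pz with repetitions combined. If that negativity is present, calculate each person's later-minus-first signed Cz mean, scoring the earlier N2 and N400 separately. Divide the average difference by the standard deviation of the differences. Evidence is sparse and pilots are noisy, so also calculate power for smaller effects.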